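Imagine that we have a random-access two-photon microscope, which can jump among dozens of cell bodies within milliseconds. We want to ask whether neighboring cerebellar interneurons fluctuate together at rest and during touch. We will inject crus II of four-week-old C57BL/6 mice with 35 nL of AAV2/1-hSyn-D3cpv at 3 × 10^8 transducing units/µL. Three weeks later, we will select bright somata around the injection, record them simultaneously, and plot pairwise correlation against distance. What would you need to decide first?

You need to decide the date. These interneurons are ready by day 3 or 4, and their imaging window closes around day 6. Two or three days later the axons bleb, and within another two to four days cells die. Our plan would sample whatever remains, and an instrument that visits only somata would never show us the axons. Nor does brightness certify health.

This picture comes from looking at the tissue, so I cannot give you a death rate or the day that function slips. Could gentler scanning save us? Don't count on it. Blebs turn up in fields that were never imaged, though only anecdotally.

So we start on days 3–4, which is workable, and we buy extra time. Fifteen minutes before the virus, give 15% D-mannitol in PBS intraperitoneally at 30 mL/kg. Mount the cranial window 24 hours later. Do both, since the delayed implantation may contribute. You get until roughly day 12, though the damage still comes.

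Next, let each virus batch tell you its deadline. Inject two or three mice at the working dose and two or three at a tenfold dilution. Take full structural stacks every two to three days, from day 3 until three days after the original schedule would end, and search for blebs and missing cells. If the working dose leaves everything intact, the three-week wait stands. If only the dilution does, and you can see the cells well enough, dilute. Otherwise, use mannitol.

During the experiment, confirm airpuff responses by averaging about 40 trials in awake animals, because anesthesia abolishes them. Check that the baskets around Purkinje somata remain smooth for two to three days after the last recording.

For a first calendar, still unproven, habituate before surgery and finish by day 10, or day 5 without mannitol. If your pilot of that protocol shows earlier damage, stop two to three days before it.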